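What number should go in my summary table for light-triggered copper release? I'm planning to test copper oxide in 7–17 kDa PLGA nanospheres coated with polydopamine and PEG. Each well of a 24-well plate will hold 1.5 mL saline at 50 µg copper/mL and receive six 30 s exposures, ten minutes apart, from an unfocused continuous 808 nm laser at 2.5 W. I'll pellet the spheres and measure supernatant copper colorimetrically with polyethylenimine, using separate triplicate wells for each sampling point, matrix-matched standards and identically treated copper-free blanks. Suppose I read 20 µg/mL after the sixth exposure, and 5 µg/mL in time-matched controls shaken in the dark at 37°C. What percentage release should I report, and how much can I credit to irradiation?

I get 20/50, or 40%, with irradiation and 5/50, or 10%, in the dark. Separate wells need no correction for withdrawn samples.

What else does the laser do? Each exposure supplies 75 J, enough to warm 1.5 mL by roughly 12°C at most, with cooling between exposures. That could soften PLGA, but decomposition needs temperatures above roughly 200°C, and nanospheres under an unfocused continuous beam stay close to the water temperature. Even spending all 450 J on evaporation would remove only about 0.2 mL, far short of explaining a fourfold difference.

Could the coating or the spin mislead me? Shed polydopamine or unpelleted spheres could add absorbance, but the irradiated copper-free blanks should capture most of that, while matched standards cover the saline. Polydopamine also binds copper, which would lower the reading. Polyethylenimine could draw copper from escaped oxide particles, so I would describe the measurement as supernatant copper without claiming it was all dissolved.

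I would report 40% release (30 of 75 µg) after six exposures, against 10% in the dark. You can credit 30 percentage points (22.5 µg per well, or three quarters of the release) to irradiation, including its photothermal heating.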